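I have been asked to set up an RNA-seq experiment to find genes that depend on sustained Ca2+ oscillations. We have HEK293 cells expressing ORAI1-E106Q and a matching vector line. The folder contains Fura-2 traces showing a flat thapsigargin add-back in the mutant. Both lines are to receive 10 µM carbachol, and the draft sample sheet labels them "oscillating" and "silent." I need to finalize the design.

I can't call those cells silent yet. Influx too small for Fura-2 to detect can apparently refill stores and sustain spiking. E106Q largely stops oscillations in HSG salivary cells, but HEK293 cells may continue, so I could be sequencing two oscillating populations.

First I'll image both lines in carbachol and 2 mM Ca2+ over the intended stimulation period, beside ORAI triple knockouts as my zero-entry reference. If the mutant outlasts them and 5 µM Gd3+ stops its spikes, entry probably remains, and I need a different silent condition before collecting RNA.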